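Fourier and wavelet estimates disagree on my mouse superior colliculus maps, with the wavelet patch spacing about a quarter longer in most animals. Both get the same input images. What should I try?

My best bet is the conversion from wavelet scale to wavelength, since a consistent offset suggests a difference in definitions. I'd work through these in order.

1. Run both scripts on a sine grating of known period, using your pixel size. If the wavelet reads long, fix its conversion. For a Morlet, wavelength is roughly 2π times scale divided by the center angular frequency. That factor is about 1.25 for a setting of 5 and 1.05 for 6, so a mix-up could explain most of your gap.
2. If both pass, compare how they summarize. Averaging local wavelengths gives a longer value than inverting the mean frequency, especially with broad spectra. Summing versus averaging Fourier power around each ring also moves the peak. Match the statistic, normalization and search band.
3. Next, test synthetic patches inside your real mask. The visible colliculus holds few cycles, so large wavelets pick up edges and slow gradients. Detrend, exclude positions where the wavelet substantially overlaps the border, and check that estimates aren't piling up at the largest scale. If the patches don't clearly repeat, also run a uniform map through each animal's mask, or a smooth falloff with matched noise if you subtract the mean. Getting your real spacing back suggests the wavelet may be fitting the outline.
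4. If the patches are elongated, compare both methods along the same axis.

With only two or three cycles per map, I'd report center-to-center patch distances instead. Otherwise, use whichever method recovers the synthetic spacing, and check that your group comparisons hold with both.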